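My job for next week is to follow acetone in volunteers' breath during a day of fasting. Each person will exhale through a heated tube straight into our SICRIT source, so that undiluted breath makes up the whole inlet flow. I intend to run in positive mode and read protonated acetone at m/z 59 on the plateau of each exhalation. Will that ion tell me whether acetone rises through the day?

I need acetone to survive ionisation. In very dry gas, with only a few ppmv of water, this kind of discharge turns small ketones mostly into fragments, and m/z 59 would be a poor choice. But my inlet gas is exhaled breath, which is nearly saturated with water, and nothing dilutes or dries it on the way. Those are humid conditions, under which acetone gives mainly intact MH⁺, so a bubbler would add nothing useful. I will read m/z 59 on the plateaus as planned, with the usual blanks and calibration.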